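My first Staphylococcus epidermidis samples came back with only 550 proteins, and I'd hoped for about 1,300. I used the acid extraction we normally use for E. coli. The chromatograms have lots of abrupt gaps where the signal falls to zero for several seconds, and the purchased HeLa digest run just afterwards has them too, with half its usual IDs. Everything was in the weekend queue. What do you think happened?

My best bet is unstable electrospray. The purchased HeLa digest never went through your extraction, yet it has the same gaps, so fix the LC-MS before judging the preparation.

The likeliest cause is a fouled or partly blocked emitter. Watch the tip and spray current during a run. If droplets grow and fall off while pressure stays smooth, replace the emitter and check its position and high-voltage contact. If pressure dips with the gaps, suspect air or a leak, so check solvent levels, purge the pumps with fresh, degassed solvents and inspect the fittings. If spray and pressure both stay steady through a gap, send the raw files and logs to the facility or service engineer.

Look back through the weekend queue to find when the gaps began, and warn anyone affected. If they started with your samples, spin and desalt those again before reinjecting. Once HeLa gives a continuous trace and its usual IDs, rerun your existing digests, since the weekend data aren't fit for quantification.

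Your count fell by roughly the same proportion as HeLa, so the extraction may be fine. If it stays low on a healthy system, check peptide yield, as staphylococci are harder to lyse than E. coli. Neat TFA can give poor coverage of S. aureus even with complete killing and a normal protein yield. S. epidermidis may differ, so split one culture and compare peptide identifications at equal loads from TFA and from bead beating in SDS followed by SP3. You can try the SPEED protocol's brief microwave step for Gram-positives alongside, but keep TFA only if the depth is comparable.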